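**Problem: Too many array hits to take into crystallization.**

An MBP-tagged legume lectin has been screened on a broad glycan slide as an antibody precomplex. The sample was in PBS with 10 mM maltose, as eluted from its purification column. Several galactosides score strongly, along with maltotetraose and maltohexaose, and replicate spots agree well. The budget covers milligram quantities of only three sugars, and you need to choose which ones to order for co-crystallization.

**Likely cause:** The two maltodextrin hits may belong to the tag, even with maltose present. Although 10 mM is about 10,000 times the Kd of maltose, printed maltodextrins grip MBP more tightly, and antibody clustering on dense spots probably strengthens their hold. Weaker tag signals disappear, leaving a few that resemble a second specificity.

**Remedy:** Before ordering, repeat the screen with maltotriose as the competitor. Its Kd is about 0.16 µM, against 1 µM for maltose, making it roughly six times as effective.

1. Prepare PBS, pH 7.4, with 0.1% BSA, any required metal ions and **10 mM maltotriose**.
2. Hold the fusion in this buffer for 15 minutes, then apply it, precomplexed as before. Any separate antibody incubation also needs maltotriose.
3. Keep **1 mM maltotriose in all three washes**, two with 0.01% Tween-20 and the last without. Spin the slide dry.
4. Process MBP alone at the same molarity and with the same detection, both blocked and unblocked. Its maltodextrin spots, especially the longer ones, should show only when unblocked. Make sure your anti-MBP antibody recognizes the sugar-bound tag.
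5. If the blocked control still shows spots, lower the protein concentration or raise the maltotriose in the washes.
6. Choose your three ligands from glycans that are positive in every replicate and absent from the blocked control.

**Cautions:** Support for this recipe is limited and qualitative, and the wash concentration is its least certain part, so rely on step 4. Free maltotriose can also occupy a lectin site that accepts glucose or α-glucans. If that possibility would change your purchase, rescreen with a different tag or with cleaved protein, allowing for losses from incomplete cleavage.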